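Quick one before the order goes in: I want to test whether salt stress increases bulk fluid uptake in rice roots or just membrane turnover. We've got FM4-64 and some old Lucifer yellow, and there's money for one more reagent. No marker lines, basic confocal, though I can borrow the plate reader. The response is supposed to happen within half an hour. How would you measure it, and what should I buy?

Buy Alexa Fluor 488 hydrazide as your fluid tracer. It is small enough to cross walls, brighter than Lucifer yellow, and separates well from FM4-64. Use the confocal, since a plate reader cannot distinguish internalised dye from dye trapped in walls.

- Preload young seedling roots in about 100 micromolar hydrazide (up to 2 mM if faint) for 30 minutes, then transfer to the same solution with or without 100 to 150 mM NaCl, adding 2 to 5 micromolar FM4-64.
- Include osmotically matched mannitol, roughly 200 to 280 mM, to test salt specificity, plus ice-cold and unstained controls.
- Sample at 0, 10, 20 and 30 minutes, using six to eight roots each. Rinse briefly in cold, osmotically matched medium.
- Image epidermal cells at a fixed distance from the tip. Measure intracellular hydrazide gained since time zero and the ratio of internal to plasma membrane FM4-64, excluding flooded, damaged cells.

If both rise, that supports increased fluid uptake. FM4-64 rising alone suggests membrane turnover, provided hydrazide uptake is detectable above the cold control. Every vesicle carries some fluid, so compare the fold changes. Walls may delay the dyes unequally, so before trusting a mismatch, repeat with both preloaded together on ice for about 45 minutes, letting them penetrate while endocytosis is paused. Add salt on warming. Rice is chilling-sensitive, so check that uptake recovers in unsalted roots.

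Pilot with the Lucifer yellow at about 1 mg/ml while you wait. Check unstained roots first, and if green autofluorescence is strong, order Alexa Fluor 568 hydrazide instead and label parallel roots.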